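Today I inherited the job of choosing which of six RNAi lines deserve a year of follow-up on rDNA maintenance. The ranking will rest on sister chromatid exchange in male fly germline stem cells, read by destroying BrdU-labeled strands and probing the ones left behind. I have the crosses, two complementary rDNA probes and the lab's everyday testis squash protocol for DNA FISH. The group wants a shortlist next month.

My ranking will mean something only if DNA becomes single-stranded solely where BrdU directs digestion. That rules out our everyday fixative. Its 45% acetic acid can produce signal without BrdU after just a few minutes, probably because acid breaks admit exonuclease III to either strand. I could end up pursuing false exchanges or overlooking real ones.

I will therefore use 13% acetic acid/4% formaldehyde, making each milliliter from 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. My solutions need 1 mM EDTA, apart from the exonuclease reaction and the rinse before it.

1. I will feed BrdU for 16–18 hours to label one S phase, assuming a cycle of roughly 12 hours.
2. I will swell testes in 0.5% sodium citrate for 5–10 minutes and give them 4–5 minutes in the low-acid mix.
3. I will squash, freeze in liquid nitrogen, lift the coverslip, dehydrate in ethanol and dry.
4. After rehydration, I will apply RNase A for 15 minutes at 37°C, postfix in 4% formaldehyde/PBS, dehydrate and dry again.
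5. The slides then get 0.5 µg/mL Hoechst 33258 for 15 minutes and 5,400 J/m² at 365 nm.
6. I will digest with 3 U/µL exonuclease III for 15 minutes at 37°C.
7. Washed slides go into 50% formamide/2× SSC for 10 minutes at room temperature, then through cold ethanol.
8. I will denature just the probes, chill them and hybridize for 16 hours at 37°C.

The recipe comes from hands-on experience, and I have no figure for the artifact that I could subtract. Each line therefore gets a fully processed control without BrdU. If it shows signal, I will lower the acid until it is blank and the spreads are still legible. Ranking can begin when that check passes and labeled chromosomes without exchanges carry the two probes on opposite sisters.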